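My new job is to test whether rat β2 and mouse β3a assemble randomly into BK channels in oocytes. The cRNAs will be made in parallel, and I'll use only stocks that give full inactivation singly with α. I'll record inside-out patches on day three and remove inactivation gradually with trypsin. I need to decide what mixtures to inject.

Most people would fret about degraded RNA, but the single-subunit tests cover that. They don't cover two proteins relying simultaneously on one limited partner. In that arrangement, what I add may say little about what ends up in working complexes. Extra oxygenase added to a cell lysate can actually slow its reaction, probably by tying up scarce helper proteins.

My limited partner is α, and one β might claim most of it. Human β2 masks equimolar mouse β3a, although β3a expresses well alone and inactivates faster. Since nobody knows why, I can only suspect that rat β2 does too. If so, treating injected fractions as real ones could make me reject random assembly wrongly.

I'll fix β2:α near 1:1 and compare an equal β mix with 4-, 8-, 12- and 24-fold β3a excesses in one oocyte batch. If the bias carries over, substantial slow tails should appear only with excess β3a. Then I'll fit a fresh advantage, s, shared across all mixes, and test the models using the effective β2 fraction sQ2/(sQ2 + Q3), where Q2 and Q3 are the injected amounts.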